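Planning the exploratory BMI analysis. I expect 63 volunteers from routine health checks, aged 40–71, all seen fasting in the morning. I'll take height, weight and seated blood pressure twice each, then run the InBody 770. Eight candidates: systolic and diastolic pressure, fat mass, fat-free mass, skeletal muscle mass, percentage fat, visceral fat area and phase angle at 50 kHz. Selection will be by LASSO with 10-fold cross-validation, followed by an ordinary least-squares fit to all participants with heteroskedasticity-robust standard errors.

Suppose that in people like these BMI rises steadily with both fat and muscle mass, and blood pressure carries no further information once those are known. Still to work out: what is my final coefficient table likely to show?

LASSO keeps predictors that improve prediction and shrinks the rest to zero. Among near-duplicates, it tends to keep one or two, somewhat arbitrarily. My candidates include two such clusters: fat mass, percentage fat and visceral fat area, and then fat-free and skeletal muscle mass. The least-squares refit removes the shrinkage from whichever survive.

Could a few unusual volunteers drive that fit, with only 63? They would need to be both extreme and far off the common trend. But fat plus fat-free mass is body weight, the numerator of BMI, so a very heavy or muscular person will generally extend the trend. Duplicate measurements and uniform fasting conditions also make gross errors unlikely. An individual might nudge a slope, but won't create or erase associations this strong.

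The table should therefore show a strong positive adiposity term, probably fat mass, possibly sharing its contribution with percentage fat or visceral fat area. I also expect a positive term for skeletal muscle or fat-free mass, and a high R². Systolic and diastolic pressure should be absent or, if cross-validation lets one through, have a coefficient near zero. Phase angle may survive with a positive coefficient, since it reflects muscularity in a way that depends little on height.

I'll read the retained variables as representatives of fat and lean tissue, and label the p-values exploratory because selection and fitting used the same people.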